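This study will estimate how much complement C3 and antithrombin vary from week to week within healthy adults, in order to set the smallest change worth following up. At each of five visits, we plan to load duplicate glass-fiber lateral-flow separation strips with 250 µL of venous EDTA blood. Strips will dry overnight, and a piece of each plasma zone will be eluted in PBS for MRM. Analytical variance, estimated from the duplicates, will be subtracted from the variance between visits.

Every sample will be one 1.5 × 1.7 cm piece taken about 5 to 20 mm beyond the red cells. The first 5 mm yields nearly double the protein per area, so cuts that shift between visits could imitate biological change.

Each response will be multiplied by the mean total protein across strips and divided by its own strip's total. This more than halves replicate variation, to roughly that of liquid plasma. Because it also removes true differences in total protein, raw values will be retained. Follow-up thresholds will be calculated from the corrected values and expressed relative to total protein.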